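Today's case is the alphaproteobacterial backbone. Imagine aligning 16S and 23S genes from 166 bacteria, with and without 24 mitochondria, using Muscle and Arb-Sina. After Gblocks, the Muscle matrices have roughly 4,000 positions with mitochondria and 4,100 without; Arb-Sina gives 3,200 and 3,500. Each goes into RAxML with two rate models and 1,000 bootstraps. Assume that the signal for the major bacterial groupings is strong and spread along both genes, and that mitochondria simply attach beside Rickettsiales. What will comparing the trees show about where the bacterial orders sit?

Let's draw eight trees, from two aligners, two rate models and two taxon sets, and ask what could move a bacterial order between them.

First, we change the columns as well as the taxa when we add mitochondria, because divergent sequences make Gblocks discard more. We lose about 100 of 4,100 positions with Muscle and 300 of 3,500 with Arb-Sina, or roughly 2% and 9%. Even our smallest matrix is only about 22% shorter than our largest. That would matter if a grouping depended on a few trimmed regions, but our signal is strong and spread along both genes, so plenty survives.

Second, mitochondrial sequences have long, AT-rich branches, which could attract bacteria of similar composition or disturb the fitted model. To rearrange the orders, that pull would have to outweigh the bacterial signal. We have assumed strong signal and a simple attachment beside Rickettsiales, so we have little reason to expect more than local changes in branch length and support.

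Once we prune the mitochondria and compare the same 166 bacteria, we should see essentially the same backbone in all eight trees, with the orders in the same places and the major groupings well supported. Bootstrap values will shift somewhat, and a few weakly supported tips may swap. The mitochondria add a branch beside Rickettsiales, and the comparison shows that the placement of the orders is robust to these choices.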